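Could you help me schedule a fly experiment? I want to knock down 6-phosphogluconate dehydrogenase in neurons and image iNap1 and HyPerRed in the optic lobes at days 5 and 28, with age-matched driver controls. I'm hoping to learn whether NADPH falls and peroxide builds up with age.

Pilot day 28 before raising the full cohort. Anecdotal observations suggest both sensors go dark in older knockdown neurons while controls fade less, which could erase your endpoint or mimic lower peroxide. Image knockdown, control and sensorless brains identically, then apply an oxidant and reverse it. Do likewise at day 5. Reserve flies for late histology, since 4-hydroxynonenal staining can miss this knockdown's damage. Keep day 28 if both genotypes exceed background and respond. Otherwise, list the failed samples as unmeasurable and choose an earlier age that passes.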